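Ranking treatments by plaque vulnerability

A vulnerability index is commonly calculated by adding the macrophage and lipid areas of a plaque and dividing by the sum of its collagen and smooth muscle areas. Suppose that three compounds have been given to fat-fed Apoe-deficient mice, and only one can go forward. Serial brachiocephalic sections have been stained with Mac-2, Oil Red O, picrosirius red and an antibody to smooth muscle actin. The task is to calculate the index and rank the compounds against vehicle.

Settle the macrophage term first. Mac-2 detects galectin-3, which only some plaque macrophages carry. Their share shrinks as lesions mature and can grow with treatment, as it does with a statin. A compound that removes macrophages may therefore leave Mac-2 area unchanged and be ranked too low.

Stain spare sections for CD68 and galectin-3, and enter CD68 area in the index. Alongside it, tabulate each animal's double-positive cells divided by all its CD68-positive cells, as a description of phenotype. Postpone the ranking until the CD68 measurements are available.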